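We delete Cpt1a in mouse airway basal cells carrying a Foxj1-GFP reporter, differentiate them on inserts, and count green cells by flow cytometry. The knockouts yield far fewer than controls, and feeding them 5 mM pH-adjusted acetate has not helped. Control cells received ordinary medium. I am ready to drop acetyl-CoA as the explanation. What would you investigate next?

Dropping acetyl-CoA now could discard the right explanation. That acetate dose can prevent differentiation even while delivering acetyl-CoA, possibly through feedback on fat oxidation. Before any metabolite assays, give control cells acetate, matching sodium and pH. If their GFP-positive fraction approaches the knockouts', your rescue was uninformative, so titrate downward and retry.

Also block cytosolic acetyl-CoA production in control cells through SLC25A1 or ATP citrate lyase. Ciliation can fall, though labs disagree, so check yours. Accept a negative only after verifying depletion by histone acetylation and trying BMS-303141 or knockdown.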